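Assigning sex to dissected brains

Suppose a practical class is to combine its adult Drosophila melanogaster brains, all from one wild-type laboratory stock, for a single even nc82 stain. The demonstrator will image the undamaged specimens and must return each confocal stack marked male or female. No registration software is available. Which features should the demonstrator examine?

Four protocerebral regions are visibly larger in males, and observers familiar with them classify raw stacks with essentially complete accuracy. Inspect the ring encircling the mushroom body peduncle, the arch dorsal to the central complex, and the junction where they meet laterally. Then inspect the pars intercerebralis at the dorsal midline. The first three give stronger statistical evidence of enlargement than DA1, so a survey confined to glomeruli misses the best cues. Train on depth-matched slices of known sex, verify your scoring blind, and mark brains with the enlarged pattern as male.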